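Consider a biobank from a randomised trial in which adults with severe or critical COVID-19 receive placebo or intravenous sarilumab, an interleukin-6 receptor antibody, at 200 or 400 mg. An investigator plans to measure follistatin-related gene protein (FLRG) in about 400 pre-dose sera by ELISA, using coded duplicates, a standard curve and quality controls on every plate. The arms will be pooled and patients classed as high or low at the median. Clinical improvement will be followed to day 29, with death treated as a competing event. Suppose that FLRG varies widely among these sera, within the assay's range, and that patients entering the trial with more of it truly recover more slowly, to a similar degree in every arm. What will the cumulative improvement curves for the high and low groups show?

The first thing I would consider is whether sarilumab could blur the link between FLRG and recovery, since blocking interleukin-6 signalling may change the marker's later levels. Your sera are drawn before dosing, though, so the drug cannot alter the measured values or anyone's classification. Randomisation should also spread the arms about evenly across the high and low groups. To distort the pooled comparison, treatment would need to be badly imbalanced between those groups or to change the relationship between FLRG and recovery. The first is unlikely with about 400 patients, and you have stipulated that the relationship is similar in every arm.

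Splitting at the median loses some information, and assay error will swap a few patients near the cut. Erasing the separation would require error comparable to the spread between patients. With widely varying, in-range values and controlled duplicates, it should be much smaller, leaving two distinct groups of about 200.

Deaths could mislead if they were simply censored, because that would overstate the chance of improvement. Treating them as competing events avoids this. Reversing the curves would require the low group to die substantially more often despite recovering faster, and nothing here suggests that.

You should therefore see the low-FLRG curve rise earlier and more steeply, with the high-FLRG curve below it. The high group will take longer to reach any given proportion improved and will probably still trail at day 29, although the gap may narrow as slower patients recover. If more of that group die, its curve will also level off lower. The size of the gap depends on the strength of the association, but its direction should hold both pooled and within arms. This would show that baseline FLRG is prognostic, without showing that it causes slow recovery or predicts benefit from sarilumab.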